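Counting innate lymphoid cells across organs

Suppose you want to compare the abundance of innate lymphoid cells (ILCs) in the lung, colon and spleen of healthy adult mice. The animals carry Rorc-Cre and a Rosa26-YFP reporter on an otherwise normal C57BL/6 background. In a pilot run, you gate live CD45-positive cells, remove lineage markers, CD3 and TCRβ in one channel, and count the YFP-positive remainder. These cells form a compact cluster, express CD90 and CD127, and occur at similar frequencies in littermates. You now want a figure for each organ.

Reporting this cluster as ILCs could overstate their abundance roughly twofold to fivefold, by a different factor in each organ. αβ T cells also carry the Rorc fate label, vastly outnumber ILCs and can downregulate CD3 and their receptor together. Slight leakage can therefore supply something like 40 to 80% of the gate. Both cell types express CD90 and CD127, and contamination can be both compact and reproducible.

The remedy is to exclude cells expressing CD5, which stays high on activated T cells with little surface receptor.

1. Stain fresh samples for CD3, TCRβ and CD5. Give CD5 its own channel if possible, because a shared dump channel makes dim cells harder to resolve.
2. Gate live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, YFP-positive cells.
3. Display CD5 within this gate. Set the boundary using a fluorescence-minus-one control and the sample's own T cells, and keep the negative cells.
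4. Measure the CD5-positive fraction, f, for every animal and organ. Calculate corrected frequency = apparent frequency × (1 − f).
5. Show the CD5 plot with your results. Describe any samples stained without CD5 by their markers, stating that the population may contain many T cells.

The expected range rests on limited evidence and varies with tissue and panel, so never borrow a value for f. To check your separation, sort both CD5 fractions and measure Trac and Trdc transcripts by quantitative PCR alongside αβ T cells, γδ T cells and a non-T-cell control. Abundant constant-region transcripts support T cell identity, although they do not prove receptor rearrangement. The retained cells should resemble ILCs from RAG-deficient reporter mice, whose gate should lack CD5-positive cells.

The cleaned population still includes former RORγt expressers, so counting current ILC3s requires RORγt staining. Validate the exclusion before extending it to small intestine, other ILC groups or human samples, especially since some human ILCs express CD5.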